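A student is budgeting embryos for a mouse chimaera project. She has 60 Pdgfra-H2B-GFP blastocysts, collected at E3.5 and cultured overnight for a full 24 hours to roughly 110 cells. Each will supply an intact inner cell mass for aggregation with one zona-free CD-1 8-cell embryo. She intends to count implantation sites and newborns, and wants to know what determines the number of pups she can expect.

Start from the fact that each ICM has an epiblast face and a primitive endoderm face, and cannot make trophectoderm. When endoderm touches the blastomeres, the host can enclose the whole ICM. When endoderm points outward, it persists at the surface in place of trophectoderm, probably because one polarised epithelium cannot spread over another, although that is unproven.

Both arrangements can implant, but only the first is expected to reach term. For N transferred pairs, a correctly oriented fraction q, and term survival s among those, the expected number of pups is N × q × s.

Implantation counts reveal little about q. If chance gave q = 0.5, she would lose half her possible pups despite respectable implantation.

She should therefore set q by hand. In M2 with 300 µg/ml phytohaemagglutinin, she turns the fluorescent endoderm towards the host and nudges until they stick. She rinses in M2, rechecks orientation in KSOM under oil, and transfers to day-one pseudopregnant oviducts about 24 hours later. A pilot batch should show no surface GFP and complete enclosure by CDX2-positive cells.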